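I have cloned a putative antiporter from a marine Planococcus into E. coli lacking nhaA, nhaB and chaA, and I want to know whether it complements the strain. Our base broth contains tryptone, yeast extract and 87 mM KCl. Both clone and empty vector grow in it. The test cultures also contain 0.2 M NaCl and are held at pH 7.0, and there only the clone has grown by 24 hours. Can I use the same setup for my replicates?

The usual broth contains 87 mM KCl, which has a drawback in alkaline screens for K⁺/H⁺ antiport: the potassium lets even empty-vector cells grow at pH 8.0. Your cultures, however, face sodium at pH 7.0. There is no alkaline stress for potassium to relieve, and your vector fails as it should.

Keep the medium as it is. Grow independent transformants and vector controls with and without NaCl, and read OD600 at 24 hours. If the pattern holds, report complementation of sodium sensitivity, consistent with Na⁺/H⁺ antiport.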